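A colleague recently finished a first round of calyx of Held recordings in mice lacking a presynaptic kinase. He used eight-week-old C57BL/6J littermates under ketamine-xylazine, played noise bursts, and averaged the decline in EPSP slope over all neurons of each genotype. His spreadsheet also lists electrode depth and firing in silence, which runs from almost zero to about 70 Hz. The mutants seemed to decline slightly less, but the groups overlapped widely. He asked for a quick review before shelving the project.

The column that matters is firing in silence. A neuron near zero meets the sound with a rested synapse, whereas one at 70 Hz is probably depressed beforehand and has little left to lose in either genotype. Averaging them together can shrink a real difference considerably, perhaps by half.

A depletion model shows why. Relative strength during sound is approximately (1 + fτ × spontaneous rate) / (1 + fτ × evoked rate), with f the fraction depleted by a spike and τ the recovery time constant. As the two rates converge, visible depression vanishes. I recommend the following.

1. Plot each cell's relative strength against its spontaneous rate, and make separate genotype comparisons below and above 20 Hz. Give the lower group most weight. This is the change most likely to alter the conclusion.
2. Compare spontaneous and evoked rates between genotypes. Faster resting activity in the mutants could by itself produce his trend.
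3. Verify the measurement. It should be the EPSP's maximum rate of rise, since the spike obscures the peak, averaged over the burst's closing 50 ms and divided by the pre-sound mean.
4. Count the cells under 20 Hz. They will probably be only a third to a half of the total, so he may need more litters.
5. Stay with pure C57BL/6J at 30–60 days, screened by auditory brainstem responses. Crossing to 129S2 to protect hearing would roughly double resting activity and leave almost no depression to compare.
6. In new recordings, use 400 ms broadband bursts at 80 dB SPL in 4 s sweeps, adding a second burst 40–1280 ms later to track recovery.

Tonic depression remains an inference, and the advice on background has only a small evidence base. He should check that his slow wild-type cells drop to about 60% of baseline and that controls recover with a time constant near 200 ms before judging the kinase.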